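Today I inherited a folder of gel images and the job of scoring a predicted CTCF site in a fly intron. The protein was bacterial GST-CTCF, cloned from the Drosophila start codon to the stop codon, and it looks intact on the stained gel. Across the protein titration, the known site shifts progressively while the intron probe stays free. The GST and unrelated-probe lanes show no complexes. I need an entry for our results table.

Could this be a false negative? I would worry if the protein were just the eleven zinc fingers, since that fragment can overlook sites that complete fly CTCF recognises. But this clone runs from start to stop, and its product is intact, so that concern does not apply. The known site shows that the preparation is active, the titration covers more than one dose, and the controls are clean. I have no reason to make another construct. I will enter the intron site as not bound in vitro under these conditions.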